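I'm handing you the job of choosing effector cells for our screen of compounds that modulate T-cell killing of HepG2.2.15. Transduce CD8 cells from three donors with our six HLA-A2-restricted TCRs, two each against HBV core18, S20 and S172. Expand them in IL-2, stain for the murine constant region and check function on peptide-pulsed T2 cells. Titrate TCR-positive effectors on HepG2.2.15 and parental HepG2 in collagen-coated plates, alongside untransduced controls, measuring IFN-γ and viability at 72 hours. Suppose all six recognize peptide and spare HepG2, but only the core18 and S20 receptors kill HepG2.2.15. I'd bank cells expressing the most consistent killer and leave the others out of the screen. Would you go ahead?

Recognition of pulsed T2 cells shows that a receptor works when peptide is supplied, whereas killing HepG2.2.15 requires the target to process and display enough of it. The S172 receptors could fail through poor presentation, lower avidity or a sequence difference between the peptide and the integrated virus. Those alternatives would matter if you were judging S172 as a therapeutic target. For choosing effectors against this particular line, they all lead to the same decision.

I also considered whether the culture conditions could create the pattern. Collagen can engage the inhibitory receptor LAIR-1 on T cells, and any G418 carried over from maintaining HepG2.2.15 could impair them. Neither should single out both S172 receptors, and killing by the other four shows that the conditions permit a response. Expansion in IL-2 can promote nonspecific cytotoxicity, while donor alloreactivity or receptor mispairing could add unwanted recognition. Sparing of parental HepG2, together with the untransduced comparison, addresses those possibilities.

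Antibody against the murine constant region can stimulate the receptor, but here it serves to establish the receptor-positive fraction, and it is common to all six constructs. Surviving T cells could contribute to a metabolic viability signal, although that would tend to conceal killing, and IFN-γ provides separate evidence of recognition.

For the screen itself, an overwhelming killer could leave little room to detect enhancement. You are selecting for consistency, though, and your titration already shows which effector ratios give partial killing. Freezing may shift potency somewhat, but it is unlikely to change specificity or make an excluded receptor the better choice.

I would go ahead as planned and bank the most consistent killer. I am fairly confident that leaving out the other receptors poses little risk to this screen.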